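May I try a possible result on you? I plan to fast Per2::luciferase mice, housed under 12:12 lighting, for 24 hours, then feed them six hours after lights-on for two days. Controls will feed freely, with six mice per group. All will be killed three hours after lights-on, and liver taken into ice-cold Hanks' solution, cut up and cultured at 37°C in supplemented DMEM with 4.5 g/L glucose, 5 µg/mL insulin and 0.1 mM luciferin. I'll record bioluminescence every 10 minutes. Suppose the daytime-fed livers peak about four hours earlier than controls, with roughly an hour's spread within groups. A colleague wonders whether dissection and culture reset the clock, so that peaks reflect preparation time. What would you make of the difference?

Complete resetting makes a clear prediction: livers collected at the same time and cultured identically should peak together. These groups differ by four hours, with only about an hour's spread within each, so preparation time alone cannot explain the peaks. A shift common to both groups would cancel, while partial resetting toward a common phase would usually shrink the difference.

If the conclusion nevertheless proved wrong, with the controls looking normal, the unseen step would be a different response to culture in the two groups. At collection, controls have recently finished their night's feeding, whereas the daytime-fed mice are approaching their next meal. Both sets of tissue then meet high glucose and nearly micromolar insulin, which can induce PER2 and shift the liver clock. Hungry liver might respond more strongly, and freely fed controls could not reveal that.

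To account for the whole result, however, the clocks would have to remain aligned through a fast and two daytime meals, then separate consistently by four hours on exposure to the same medium. That requires a liver very sensitive to feeding signals in the dish but unmoved by actual refeeding, one of its strongest timing cues. This is unlikely. Food arriving six hours before the usual start of feeding should advance the liver, and four hours after two days is a plausible partial adjustment. Culture could modify the size of the gap much more easily than create it.

The best reading is that the fasting and daytime feeding schedule advanced the liver clock, by about four hours as measured in explants. The plan can stand, with dissections interleaved and time on ice matched. Absolute peak times in culture need not equal those in the animal, but the colleague's concern does not overturn the difference between groups.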